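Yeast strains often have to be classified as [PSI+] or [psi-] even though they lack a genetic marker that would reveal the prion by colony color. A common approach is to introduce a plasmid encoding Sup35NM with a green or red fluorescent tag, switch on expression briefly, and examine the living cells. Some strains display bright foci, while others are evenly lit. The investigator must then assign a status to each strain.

The appearance of a [PSI+] cell depends on the tag used to view it. With Sup35NM-mCherry, prion-bearing strains usually look diffuse, so reading an even glow as [psi-] can misclassify entire strains. The likely, though unproven, cause is cleavage into soluble fragments that remain fluorescent. Score with Sup35NM-GFP, or with Sup35NM-TagRFP-T when red is required. Induce known [PSI+] and [psi-][pin-] controls alongside the unknowns using the same construct, and believe negatives only if the positive control shows clear foci. Treat diffuse results obtained solely with mCherry as undetermined until retested.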